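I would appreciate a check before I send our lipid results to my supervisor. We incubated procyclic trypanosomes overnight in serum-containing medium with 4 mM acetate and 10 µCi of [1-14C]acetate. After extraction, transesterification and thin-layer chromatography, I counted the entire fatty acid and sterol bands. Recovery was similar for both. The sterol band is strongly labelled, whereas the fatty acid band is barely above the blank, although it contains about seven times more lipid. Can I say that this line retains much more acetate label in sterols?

Yes, you can. A large fatty acid pool can conceal synthesis when the readout is 13C enrichment, because unlabelled lipid dilutes the excess towards natural background. You counted total 14C in each band, and extra unlabelled lipid does not lower that total. Your weak band therefore holds little label.

Subtract the blank, divide each band's dpm by the medium's dpm per nmol of total acetate, and normalise to hours and cell number. Compare those values directly, with no adjustment for pool size, and describe them as acetate label retained under your culture conditions.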